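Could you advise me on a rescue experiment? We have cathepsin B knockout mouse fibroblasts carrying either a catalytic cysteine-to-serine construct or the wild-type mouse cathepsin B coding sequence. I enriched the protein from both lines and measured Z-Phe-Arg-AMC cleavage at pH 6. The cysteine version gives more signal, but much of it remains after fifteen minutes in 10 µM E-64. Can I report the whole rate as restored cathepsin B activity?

Reporting the whole rate could credit cathepsin B with another enzyme's work. Genuine activity can resist E-64 when a naturally inactive paralog regains its cysteine but keeps other substitutions. You expressed wild-type mouse cathepsin B, which should be almost fully inhibited, so read the control in the usual way.

Repeat with fresh 10 µM E-64, an equally preincubated vehicle control, and purified cathepsin B as a standard. If the standard is silenced and your signal persists, attribute the remainder to contaminating activity and purify further before reporting a rate.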